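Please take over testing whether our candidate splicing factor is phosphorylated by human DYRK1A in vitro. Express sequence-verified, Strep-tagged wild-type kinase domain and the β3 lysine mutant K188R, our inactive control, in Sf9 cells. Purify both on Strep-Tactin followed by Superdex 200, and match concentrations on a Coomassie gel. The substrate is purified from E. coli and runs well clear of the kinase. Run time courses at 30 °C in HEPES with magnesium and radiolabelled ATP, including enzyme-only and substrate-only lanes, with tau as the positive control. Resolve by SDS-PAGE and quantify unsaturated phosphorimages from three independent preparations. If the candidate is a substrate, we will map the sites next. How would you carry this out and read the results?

A radioactive band at the candidate's position shows that phosphate was transferred, without identifying the enzyme responsible. The main alternative to DYRK1A is an Sf9 kinase carried through purification, which matters because splicing factors can be excellent substrates for SRPK, CLK and CK2 enzymes. Affinity purification followed by gel filtration should remove most contamination, and the identically prepared K188R protein reveals what remains. If the candidate were not a DYRK1A substrate, both preparations should give similar labelling or none. A contaminant associating only with wild type is possible, but nothing here points to one.

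K188R disrupts the lysine that positions ATP and is a suitable inactive control. Any trace activity would narrow the difference from wild type rather than create a false positive. Wild-type DYRK1A activates itself by tyrosine autophosphorylation during folding, so no upstream kinase is needed, and tau confirms that each preparation works.

Autophosphorylation is unlikely to be mistaken for substrate labelling, because the proteins separate well and the enzyme-only lane would expose labelled fragments. The substrate-only lane covers bacterial contaminants and retained ATP. Expression in E. coli also makes it unlikely that existing phosphates will mask the sites. The isolated kinase domain may lack some docking contacts, which limits the scope of a negative result without invalidating the assay.

The work should go ahead as planned, with fairly high confidence that the controls cover the realistic risks. Labelling that rises with time with wild type, while staying near background with K188R and substrate alone, supports direct phosphorylation by the DYRK1A kinase domain in vitro and justifies site mapping. Similar labelling with both proteins would suggest contamination. An unlabelled candidate alongside well-labelled tau would indicate a poor substrate under these conditions, leaving its behaviour in cells open.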